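A hasty reader assumes that every reversed DNA replication fork restored by the nuclease inhibitor mirin was saved from degradation. But mirin also affects a competing restart pathway, possibly steering more forks into reversal, so rescue can exaggerate degradation. When a drug touches two routes to one outcome, its effect measures neither alone.

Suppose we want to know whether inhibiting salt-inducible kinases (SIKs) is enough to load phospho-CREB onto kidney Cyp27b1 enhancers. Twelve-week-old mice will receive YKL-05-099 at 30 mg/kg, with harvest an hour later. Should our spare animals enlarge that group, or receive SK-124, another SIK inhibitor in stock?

Like fork counts, occupancy has a second input, although this one circulates and can be measured in blood. YKL-05-099 can elevate the upstream signal, parathyroid hormone (PTH), which is probably why phospho-CREB can climb as high as after a hormone injection. A larger group would only make a doubtful attribution look precise. Choose the structurally unrelated SK-124, which can recruit the coactivator CRTC2 without either rise.

1. Check the PTH response yourself, because reports conflict. Sample both drug groups and their vehicles at 0.5, 1, 3, 6 and 24 hours, also assaying the suppressing hormone FGF23.
2. Confirm that both drugs recruit CRTC2.
3. If phospho-CREB rises only where PTH does, report that SIK inhibition alone is probably insufficient.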